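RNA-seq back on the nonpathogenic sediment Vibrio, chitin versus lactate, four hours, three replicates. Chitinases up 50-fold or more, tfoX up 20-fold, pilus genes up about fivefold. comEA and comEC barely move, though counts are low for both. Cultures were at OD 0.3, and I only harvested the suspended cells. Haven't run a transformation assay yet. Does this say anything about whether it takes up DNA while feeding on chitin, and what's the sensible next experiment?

It shows that your Vibrio senses chitin and starts the competence programme, but leaves DNA uptake open. In V. cholerae, TfoX induces the pilus genes, while strong comEA and comEC expression also needs quorum sensing through HapR and QstR. Your pattern fits cells that are simply too early and sparse at four hours and OD 0.3, though dependence on quorum sensing varies among strains. You also missed the attached cells, which are the likeliest to be competent, and low counts make those two fold changes unreliable.

I'd go straight to a transformation assay, which is cheaper and more direct than further sequencing.

1. Prepare donor DNA from the same isolate, ideally a resistance cassette at a neutral site with about 3 kb arms. Genomic DNA from a spontaneous rifampicin-resistant mutant is an easy alternative, but has more background.
2. Put washed cells on chitin in artificial seawater, in triplicate, and leave them static for 16 to 24 hours at their usual growth temperature.
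3. Add 1 to 2 µg of DNA without disturbing the biofilm and incubate overnight. Give a second set its DNA at 48 hours in case competence develops late.
4. Include no-DNA, DNase-treated donor and lactate controls, with the lactate cultures at a similar density. Add a known transformable strain with its own donor if you have one.
5. Vortex hard to release attached cells, recover for about two hours in rich medium, and plate for both resistant and total counts. Confirm a few cassette transformants by junction PCR.

Colonies above background that disappear with DNase demonstrate natural transformation, and the lactate comparison tells you whether chitin drives it.

Save attached and suspended cells for RNA when you add the donor. If the assay is negative, run RT-qPCR for comEA, comEC and qstR. Persistently low expression would send me to check that hapR is intact and try inducible tfoX, both alone and with qstR in the same operon. Chitin already induces your tfoX, so QstR may be limiting, though supplying it may not rescue a strain that gives no transformants. Good expression would instead point towards donor degradation by nucleases or a faulty uptake component.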